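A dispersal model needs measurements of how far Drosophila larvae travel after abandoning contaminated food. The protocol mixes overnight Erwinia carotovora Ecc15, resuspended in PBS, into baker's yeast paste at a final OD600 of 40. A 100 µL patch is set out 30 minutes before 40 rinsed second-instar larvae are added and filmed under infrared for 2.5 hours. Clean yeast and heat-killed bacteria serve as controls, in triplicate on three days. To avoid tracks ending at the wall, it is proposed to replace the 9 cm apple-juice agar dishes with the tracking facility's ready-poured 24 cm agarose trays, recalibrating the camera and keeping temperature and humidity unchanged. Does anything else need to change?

Moving from 9 cm to 24 cm extends the distance from a central patch to the wall from about 4.5 cm to 12 cm, which should preserve more of each track. Recalibration handles the image scale, and temperature and humidity are held steady. But the swap also replaces apple-juice agar with what appears to be plain agarose.

Does the surface matter if the food is in the patch? Apple-juice agar supplies sugar, acidity and odour everywhere, so a larva leaving contaminated yeast moves onto something with nutritional value. On plain agarose, that yeast is the only food available. Larvae may be more reluctant to abandon it or return sooner, while those that stay away may search faster and farther as they become hungry. The direction of the net effect is uncertain, but it bears directly on the distances going into the model. Gel stiffness and surface moisture could alter crawling too.

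The patch itself might also change, because the yeast and bacteria would no longer draw sugar from beneath it during the 30-minute wait and the recording. That is a more speculative risk, but it has the same source.

Would the controls rescue the comparison? Clean yeast and heat-killed bacteria would show whether live Ecc15 still drives departure on agarose. They could not tell you how far the departing larvae would have travelled on the original surface, and repeating over three days would only reproduce any shift. The dose, larval stage and infrared filming need no adjustment for a larger arena.

Will the wall disappear as a problem? Not entirely, since a larva can cover 12 cm well within 2.5 hours. Treating such tracks as completed journeys would underestimate long-range dispersal.

Use the 24 cm format, but obtain empty trays and pour them with your existing apple-juice agar at the same depth. Record any tracks that still reach the wall as censored at first contact when fitting the model.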